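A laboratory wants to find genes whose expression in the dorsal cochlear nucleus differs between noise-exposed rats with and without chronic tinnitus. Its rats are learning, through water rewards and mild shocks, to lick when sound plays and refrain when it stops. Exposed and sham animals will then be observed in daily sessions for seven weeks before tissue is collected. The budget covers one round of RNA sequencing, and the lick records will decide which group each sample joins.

**Question 1. Which behavioral decision most affects whether the gene list is meaningful?**

The laboratory must continue the same limited shock schedule after exposure in every rat. If it merely observes, the learned restraint wears off and even shams exceed baseline. Unaffected rats then enter the tinnitus group and dilute real expression differences, which deeper sequencing cannot repair. Tinnitus-like licking can survive mild, intermittent punishment, so retaining it allows the groups to separate.

**Question 2. How should the samples get their labels?**

Present about 200 sound and 50 silent eight-second trials in random order, using five bands. Reward each third lick in sound and none in silence. Choose the lowest one-second shock that makes each rat leave the spout, generally 0.25–0.75 mA, and withhold it for the first two seconds of silence. By final training, punish at most half of silent licks, with ceilings of two per preceding band and ten per session. Change nothing afterward.

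Remove lick-free runs that begin on a sound trial, then divide silent licks by silent trials within each preceding band. Take the upper limit of four stable baseline sessions, roughly one lick per trial, as the cutoff. Label a rat positive if any band consistently exceeds it across weeks five to seven. Earlier labels are unreliable because rats remit and relapse.

**Question 3. What should be checked before paying for sequencing?**

Shams should remain within cutoff, and licking in sound should be unchanged. Positive and negative rats need similar hearing thresholds, or the genes may reflect hearing loss. Test negatives three hours after 350 mg/kg intraperitoneal salicylate, with a saline control, expecting a rise that subsides within five days. Because the drug could affect expression, give all groups the same injections and washout. The labels remain behavioral, and a rat that appears recovered may have relearned, so check whether the gene list holds without those animals.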